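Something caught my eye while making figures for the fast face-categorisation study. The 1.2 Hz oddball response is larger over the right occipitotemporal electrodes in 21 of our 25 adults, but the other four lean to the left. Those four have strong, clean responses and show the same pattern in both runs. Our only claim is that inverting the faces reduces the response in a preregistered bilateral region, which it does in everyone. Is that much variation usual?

Yes, that is entirely usual. The right-hemisphere advantage for faces is a group tendency, and fast periodic face-categorisation studies routinely include a minority of people with bilateral or left-dominant responses. Four out of 25, or 16%, is unremarkable.

Strong, clean responses that repeat across runs point to stable individual differences. People vary in how face processing is shared between the hemispheres, and also in cortical folding, which determines where the activity projects on the scalp. A larger response over the left electrodes therefore doesn't necessarily mean that the left hemisphere is doing more of the work.

Your claim is unaffected. A bilateral region accommodates exactly this variation, and the inversion effect appears in every participant. Keep all 25 and leave the preregistered analysis as it is.

For the figures and write-up, I'd do the following:

1. Make the main figure a paired plot of upright and inverted amplitudes in the bilateral region, with one line per person. Having all 25 lines slope the same way is your most persuasive result.

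2. Show the group scalp maps for both conditions on a common colour scale, so that the reduction is visible. If you add individual upright maps to the supplement, scale each to its own maximum and print that value alongside, since overall amplitude varies widely between people.

3. Describe the asymmetry in one sentence, such as: "The response to upright faces was larger over the right occipitotemporal region in 21 of 25 participants and over the left in four, and inversion reduced the bilateral response in all 25."

If a reviewer asks for more, give a lateralisation index, calculated as right minus left divided by their sum, using the same baseline-corrected amplitudes and harmonics as in your main analysis, and label it exploratory. Report handedness as usual if you collected it, but four people are too few to support an explanation based on it. You can carry on with the figures.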